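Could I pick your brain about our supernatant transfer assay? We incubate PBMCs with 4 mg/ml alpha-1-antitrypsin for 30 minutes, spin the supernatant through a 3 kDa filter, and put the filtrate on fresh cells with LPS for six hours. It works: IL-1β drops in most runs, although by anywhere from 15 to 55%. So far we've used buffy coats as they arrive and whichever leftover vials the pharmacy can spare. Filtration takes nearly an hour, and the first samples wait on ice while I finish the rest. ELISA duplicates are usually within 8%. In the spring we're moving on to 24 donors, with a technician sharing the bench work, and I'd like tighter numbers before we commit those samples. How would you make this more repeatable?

My first suspect is the leftover vials. Activity in this assay appears to depend on alpha-1-antitrypsin's single cysteine, Cys232, being free. A reducing step in manufacture, as for Zemaira, uncaps it, whereas thiol-poor products such as Prolastin may do little or nothing. Excipients, which pass through a 3 kDa filter, and storage after reconstitution add variation. Donors and buffy coat age probably explain much of the rest. Your ELISA is fine.

1. Check past runs against brand, then secure one active, thiol-rich lot for the whole study. Reconstitute and pool it, exchange it into PBS to remove small additives, and freeze single-use aliquots at -80°C. Exchange won't uncap the cysteine, so run a fluorimetric thiol assay afterwards. Confirm that the stock still works too, since the thiol link isn't proven causal and an excipient could be contributing.

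2. Standardise the cells. Accept buffy coats within a fixed window, ideally under 24 hours from collection, and fix the density and resting time. Record monocyte percentage, because monocytes make most of the IL-1β. If your question concerns the donors producing the activity, use one cryopreserved batch of responders throughout.

3. Equalise handling. Spin all supernatants off the cells at 30 minutes, then filter together at 4°C to the same volume. Use filtrates promptly, as the unidentified mediator may be an easily oxidised thiol. Prerinse the filters to remove glycerol, and keep them wet.

4. Fix the stimulus. Reserve a single lot of LPS and choose a submaximal dose. Work without serum, which brings its own antitrypsin and antioxidants.

5. Include filtrates from vehicle-treated cells and from alpha-1-antitrypsin incubated without cells. Calculate inhibition against each donor's vehicle filtrate, using triplicate culture wells.

To locate the variation before spring, prepare filtrates from three donors, each with two leftover vials and the new stock. Measure their thiols immediately and test them together on one responder batch. Differences between vials implicate the protein preparation, while consistent differences between donors point to the cells. Base your expected effect on the new stock alone. Split one supernatant and hold half on ice for an hour too. If it loses activity, work in smaller batches.

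Finally, have the technician and yourself process the same buffy coat independently, aiming to agree within about ten percentage points. If you agree and donors still differ, that spread is probably biology worth measuring.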